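It is easy to overcount fucose in sugar chains. An analyst sees a chromatographic peak resist one enzyme, then vanish when fucosidase is added, and scores it as containing fucose. However, fucosidase purified from kidney can carry a second activity, which probably uncaps fucose-free chains and exposes them to digestion.

It is equally easy to assume that all alpha-1-antitrypsin is alike. Blood cells treated with some preparations yield a medium that curbs inflammatory signalling, while other preparations do little, probably because one sulfur group is in a different state. Both outcomes seem to depend on how a product was made, in ways that its name doesn't reveal.

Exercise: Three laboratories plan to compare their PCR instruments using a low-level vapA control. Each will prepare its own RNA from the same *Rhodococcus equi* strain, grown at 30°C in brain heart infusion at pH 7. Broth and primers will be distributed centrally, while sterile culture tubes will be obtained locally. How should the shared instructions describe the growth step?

Solution: One item will come from three sources under a single description. Such items can differ in ways that nobody controls, creating steady offsets that get assigned to whatever is being compared. "Sterile tube" conceals as much as "fucosidase" or "antitrypsin" does. A site whose tubes stimulate the cells would report a high control, and a sound instrument would come under suspicion. Whereas a side activity or a thiol can be assayed directly, the responsible property of a tube is unknown, so it has to be judged by growing cells in it.

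Plastic can activate vapA despite the low temperature, sometimes by about seventyfold. A shared catalogue number is insufficient, because the effect changes between lots. The instructions should therefore read: "Grow starters overnight in glass at 30°C and 200 rpm. Dilute to an OD600 of 0.1, and grow three independent 3 ml cultures in loosely capped 16 mm glass tubes. Confirm that matched glass cultures at 37°C read on the order of a hundredfold higher. Use plastic only from recorded lots for which several tubes agree with glass at 30°C."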